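What else could move a score? I've been reading about choice tasks in which picking the poorer option counts as exploring. Once rewards are swapped, that option is the old favourite, so habit earns exploration points. Keeping only late trials fails because habit lingers.

Then there are migration assays, which count cells passing through a filter. With heavy seeding, individually faster cells can look slower, probably because they cling together above it. In both cases, a side trait gets reported as the trait of interest.

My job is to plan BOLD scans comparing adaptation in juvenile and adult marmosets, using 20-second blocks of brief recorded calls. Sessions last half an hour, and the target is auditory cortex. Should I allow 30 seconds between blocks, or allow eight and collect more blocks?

I'd be trusting one number, the early-to-late drop, although anything else that changes with age and feeds that number could create a difference. My equivalent of habit is each call's lingering undershoot. Human BOLD undershoots build up across a block, separating plateaus even when onsets and adaptation match. I suspect that marmosets are similar, so whichever group undershoots less could seem to adapt less. Cells can be seeded sparsely, but spreading out my calls would change the adaptation itself.

I'll take the longer rests, so that I can measure the post-block offset and check recovery to baseline. I'll locate transient, sustained and offset windows on the pooled timecourse, then compare all three. Only a sustained gap that persists among animals with comparable transients and offsets will count as evidence for altered adaptation.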